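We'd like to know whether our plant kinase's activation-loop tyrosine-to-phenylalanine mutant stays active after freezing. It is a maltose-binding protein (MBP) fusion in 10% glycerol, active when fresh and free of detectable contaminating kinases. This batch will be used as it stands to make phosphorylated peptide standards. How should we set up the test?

Stray bacterial kinases would be the usual concern, but your preparation is clear of them. A mutation combined with a tag also gives pause, since tags can matter only under strain, as when tagged yeast spindle motors support growth yet falter in meiosis. Indeed, a mutant like yours can be active with MBP and nearly inactive with GST while wild type tolerates both, so judging the residue takes different tags and ideally untagged protein.

That misleads only when the fusion represents the native enzyme, however, and your fusion is itself the reagent. Any help from MBP will also be there when you use it. Just freeze and thaw three aliquots, and compare their initial rates with unfrozen material at equal concentration.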